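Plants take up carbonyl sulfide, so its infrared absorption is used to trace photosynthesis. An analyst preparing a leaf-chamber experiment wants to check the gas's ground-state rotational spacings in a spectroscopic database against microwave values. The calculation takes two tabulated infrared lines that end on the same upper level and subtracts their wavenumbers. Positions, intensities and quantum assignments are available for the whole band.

Two lines listed with the same upper level need not share it. Databases can have wrong P/Q/R labels, and hence wrong upper J, on many lines whose positions, intensities and lower states are correct. Subtraction then gives false spacings. First identify each line in the database's parent list through those three intact properties alone. Where upper labels conflict, adopt the allowed, trusted level whose energy equals lower energy plus wavenumber. Form pairs only after this repair. The fault may be absent for this gas, and counting the conflicts will show whether it is.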